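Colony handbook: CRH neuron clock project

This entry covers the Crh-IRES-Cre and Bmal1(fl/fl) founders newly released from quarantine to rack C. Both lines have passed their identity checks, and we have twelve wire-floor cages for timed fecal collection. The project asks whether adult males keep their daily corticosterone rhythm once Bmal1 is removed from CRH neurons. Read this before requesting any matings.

A standard heterozygous Cre cohort would falsely suggest that Bmal1 is unnecessary, since one copy spares both BMAL1 in paraventricular CRH neurons and the hormone rhythm.

1. Cross the founders, backcross double heterozygotes to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) progeny. This yields one quarter Crh(Cre/Cre); Bmal1(fl/fl), our knockouts.
2. Type wild-type and knock-in Crh separately, because detecting Cre does not reveal dosage.
3. Raise Crh(Cre/Cre); Bmal1(+/+) controls to expose insertion effects. Stop if they are abnormal.
4. Co-stain CRH and BMAL1 at both dosages, 24 hours after intraventricular colchicine, and require loss confined to CRH neurons. Do this before scaling up, because evidence is sparse and results differ between labs.
5. After a week's habituation and one dark day, collect four-hour bins for three days in darkness, so light cannot drive the neurons.
6. Divide each mouse's daily mean at circadian times 10–18 by that at 22–6 (12 is subjective dusk) to obtain amplitude. Run a Rayleigh test on peak times, since group averages conceal scatter.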